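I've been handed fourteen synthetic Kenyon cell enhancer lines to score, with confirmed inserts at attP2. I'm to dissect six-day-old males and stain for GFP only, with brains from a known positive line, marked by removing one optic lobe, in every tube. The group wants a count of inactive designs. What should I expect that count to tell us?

A bad antibody batch would be the first worry, but the positive brains in each tube will expose that.

Those controls, though, vouch for the detection and not for the specimen. If a specimen no longer contains the thing being tested, perfect detection still returns nothing. My dark lines could therefore include some with silent enhancers and some whose Kenyon cells are gone or changed, despite identical sites and correct inserts. I should expect an upper limit on inactive designs. I can't predict the excess, which might be none of the negatives or all of them.

To get a count I can defend, I'll add anti-Dachshund in a separate channel and image the entire Kenyon cell clusters in about ten brains per line. I'll count a design as inactive at this age only if Dachshund matches the controls and GFP is absent. Where both are missing, I'll write, "Neither signal was detected in this region, so enhancer activity could not be determined," and list the line as inconclusive.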